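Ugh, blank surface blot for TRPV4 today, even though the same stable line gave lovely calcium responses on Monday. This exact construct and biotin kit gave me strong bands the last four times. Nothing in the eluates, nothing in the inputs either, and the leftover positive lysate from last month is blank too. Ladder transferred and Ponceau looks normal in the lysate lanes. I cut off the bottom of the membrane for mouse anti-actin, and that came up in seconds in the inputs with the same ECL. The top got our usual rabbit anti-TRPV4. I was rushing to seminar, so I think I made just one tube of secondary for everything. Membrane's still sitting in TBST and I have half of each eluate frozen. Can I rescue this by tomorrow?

Yes, very likely today. Your one tube of secondary was almost certainly anti-mouse, since actin worked, and it wouldn't detect the rabbit anti-TRPV4. That also explains the blank positive lysate.

The primary should still be bound, so don't strip. Rinse the top piece in fresh TBST, add anti-rabbit HRP at your usual dilution in azide-free blocking buffer for an hour at room temperature, wash three times for 5 to 10 minutes, and develop. If the positive lysate and inputs appear, you have your answer.

- If the bands are faint or absent, put the membrane in freshly diluted anti-TRPV4 overnight at 4°C and repeat the anti-rabbit in the morning. That covers primary that washed off, went bad or was left out.
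- If it is completely blank, also test the antibodies before you leave. Spot 1 µl of rabbit primary on scrap nitrocellulose, dry, block, and probe with the anti-rabbit. No spot means you should borrow another secondary.

Keep the frozen eluates in reserve until you've seen the first redevelopment. If it fails and tomorrow is firm, run them tonight with inputs and positive lysate, and use fresh primary overnight.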